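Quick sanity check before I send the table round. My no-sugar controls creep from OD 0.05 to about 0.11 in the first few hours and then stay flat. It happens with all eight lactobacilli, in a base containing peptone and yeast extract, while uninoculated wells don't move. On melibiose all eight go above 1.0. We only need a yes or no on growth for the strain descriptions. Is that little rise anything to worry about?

No, that little rise is normal. Peptone and yeast extract contain traces of fermentable material, and the inoculum brings some reserves and possibly a little sugar, which easily covers one doubling before growth stops. Your flat uninoculated wells also show that the medium itself isn't changing.

With melibiose above 1.0 against a background of 0.11, score all eight as positive and send the table round. A suitable footnote would be: "Growth was scored against inoculated controls without added carbohydrate, which reached an OD of about 0.11."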